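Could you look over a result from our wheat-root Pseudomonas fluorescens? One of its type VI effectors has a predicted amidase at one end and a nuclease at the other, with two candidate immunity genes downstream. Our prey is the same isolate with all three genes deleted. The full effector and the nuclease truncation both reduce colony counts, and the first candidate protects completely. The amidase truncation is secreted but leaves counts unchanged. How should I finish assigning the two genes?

Your only prey is the producer itself. Kin can withstand a delivered, functional domain even without its immunity gene, which would hide both your amidase and its partner. This has few documented precedents, so test it in a second species.

Express each domain in laboratory E. coli, directing the amidase to the periplasm and using the secretion domain alone as a control. Toxicity shows susceptibility, though not delivery.

Next, identify your attacker's other effectors, ideally by comparing wild-type and secretion-deficient secretomes. E. coli lacks immunity to them, so their killing would mask yours. Delete them and your effector, retaining immunity and structural genes. This strain must still secrete Hcp yet kill no more than a secretion-deficient mutant.

Give it empty vector, full effector or either truncation with the whole secretion domain, and verify secretion. Compete these against E. coli and your deletion prey, each carrying neither, either or both candidates. Start at four attackers per prey for four hours on agar, and compare log counts within species.

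If the amidase kills E. coli and only the second candidate protects, you have the missing pair.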